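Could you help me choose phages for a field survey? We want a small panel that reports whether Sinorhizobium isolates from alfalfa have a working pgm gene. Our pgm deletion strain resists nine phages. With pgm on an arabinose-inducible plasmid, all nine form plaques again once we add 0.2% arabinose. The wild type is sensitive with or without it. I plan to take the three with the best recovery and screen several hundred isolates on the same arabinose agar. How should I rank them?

Test all nine on the empty-vector mutant with 0.2% arabinose before ranking any. The sugar alone may restore infection, and a phage that responds this way would score defective field isolates as functional. Your best recovery could come from your worst reporter.

Run wild type, empty-vector mutant and complemented mutant together, with and without arabinose. For each phage, use dilution series and divide each titer by the wild-type titer on that medium. Rank by the ratio of complemented to empty-vector values on arabinose, preferring phages that give no plaques on the latter. Partial sugar rescue leaves only the remaining gain attributable to pgm. Equal sensitivity says nothing about complementation, so retest those phages using the native promoter.

Do not let one phage stand for the others, even if they share a receptor. Neither the absence of a known arabinose bypass nor low exopolysaccharide yield replaces this control, since traces of receptor may permit plaques.

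Evidence for this effect comes from one strain of another species. Check your plain mutant on whichever agar the survey finally uses.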